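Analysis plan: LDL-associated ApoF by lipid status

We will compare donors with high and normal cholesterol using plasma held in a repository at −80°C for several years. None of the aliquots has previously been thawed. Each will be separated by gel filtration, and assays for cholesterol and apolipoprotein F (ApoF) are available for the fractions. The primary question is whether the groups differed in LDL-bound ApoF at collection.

The outcome will be **(ApoF amount in the LDL peak + amount in the 96 kDa peak) ÷ plasma volume loaded**. Prolonged freezing, even without thawing, releases LDL's ApoF into this later peak, so LDL-only values could approach zero and conceal a difference.

We will therefore assay every fraction from before LDL to beyond albumin, dividing peaks at their valleys and omitting the apparently stable 470 kDa HDL-associated pool. Groups will be matched for storage time. Because validation is sparse, we will label results as reconstructions and verify that fresh plasma shows no 96 kDa peak.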